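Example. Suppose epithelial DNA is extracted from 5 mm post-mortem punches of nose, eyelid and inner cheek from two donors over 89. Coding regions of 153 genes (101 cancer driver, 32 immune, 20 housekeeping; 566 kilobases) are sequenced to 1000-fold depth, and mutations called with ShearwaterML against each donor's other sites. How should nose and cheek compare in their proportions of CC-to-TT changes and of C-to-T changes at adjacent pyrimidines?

The nose should have the higher proportion of both, with the sharper contrast in CC-to-TT changes, which should be nearly absent from the inner cheek.

The nose has received about nine decades of sunlight. Ultraviolet light links adjacent pyrimidines into dimers, within which cytosine deaminates readily. Copying these lesions gives C-to-T changes and, when both cytosines of a pair are affected, CC-to-TT changes. The inner cheek receives almost no ultraviolet light. It still accumulates C-to-T changes with age, notably at methylated CpG sites, and some will happen to lie beside a pyrimidine, so that proportion will be lower but well above zero. Its ordinary mutational processes rarely produce the double change.

Using each donor's other sites as the reference should preserve this contrast. It removes inherited variants and recurrent sequencing errors, whereas clones at widely separated sites arise independently and seldom share a mutation. The cheek will probably yield fewer calls, making its percentages less precise, but the ultraviolet pattern should stand out in the nose of both donors.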